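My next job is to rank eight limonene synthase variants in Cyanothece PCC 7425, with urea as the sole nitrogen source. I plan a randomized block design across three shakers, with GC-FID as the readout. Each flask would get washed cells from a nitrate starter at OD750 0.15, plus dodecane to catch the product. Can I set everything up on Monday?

I can inoculate on Monday, but the dodecane has to wait. This strain grows almost normally under it on nitrate, yet thin urea cultures covered straight away grow less and yield less limonene. I would be ranking enzymes in inhibited cells. Three solvent-free days soften the damage, perhaps by letting the cells get used to urea. I should still expect no more than roughly half of what nitrate would give. Every variant gets its 20% (v/v) overlay on Thursday, at 72 hours, and I will rank by limonene recovered per culture volume.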